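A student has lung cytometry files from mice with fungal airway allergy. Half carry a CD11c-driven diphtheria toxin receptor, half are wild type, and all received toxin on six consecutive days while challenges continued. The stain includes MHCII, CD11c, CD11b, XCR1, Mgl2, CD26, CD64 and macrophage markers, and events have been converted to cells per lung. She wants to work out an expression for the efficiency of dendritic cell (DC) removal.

Most people would first compare MHCII+CD11c+ totals. However, that gate sums separate populations, so:

Δtotal = Δconventional DCs + Δinflammatory DCs + Δunclassified cells.

Toxin makes the first term negative. With repeated dosing in inflamed lung, CD64+ inflammatory DCs can exceed control numbers enough to cancel it. The CD11b+ gate mixes both kinds too, so neither total need fall.

Therefore calculate 1 − (mean transgenic count / mean wild-type count) separately for conventional XCR1+ and CD26-high Mgl2+ DCs. Cancellation has been documented only narrowly, so check it by counting CD26-low CD64+ DCs.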